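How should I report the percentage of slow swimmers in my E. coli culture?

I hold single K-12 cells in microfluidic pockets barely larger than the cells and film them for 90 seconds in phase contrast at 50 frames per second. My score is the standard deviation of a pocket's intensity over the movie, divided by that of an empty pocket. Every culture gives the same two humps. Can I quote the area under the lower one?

That area probably overstates it. A tightly confined swimmer can alternate between vigorous motion and prolonged slow spells, so the lower hump can include good swimmers filmed at a quiet time. Every replicate repeats that error.

Go back to the individual intensity traces. Slide a 5-second window along each and calculate M(t) = SD(window)/SD(empty pocket). Pool these values, giving each cell equal weight. If there are two modes, fit two Gaussians and put the threshold where their weighted densities cross. Otherwise, report the continuous distribution.

Now plot M(t) cell by cell, which is the decisive check. Any cell visiting both levels shows that the modes are at least partly temporary states.

Calculate q, the fraction of a cell's windows below threshold. Call q above 0.9 persistently slow, q below 0.1 persistently fast, and the rest switching. These cutoffs are untested, so vary them. Quote all three fractions with the 90-second duration, and give mean q separately as time spent slow. Finally, repeat on shortened movies. If the persistently slow fraction is still falling at full length, it is an upper bound, and you need longer recordings.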